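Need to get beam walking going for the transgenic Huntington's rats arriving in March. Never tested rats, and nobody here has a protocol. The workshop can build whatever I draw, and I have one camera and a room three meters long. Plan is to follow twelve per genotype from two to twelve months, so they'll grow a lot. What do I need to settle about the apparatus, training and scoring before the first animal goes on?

I'd build a ledged tapered beam and make hindlimb faults per step the primary outcome. The ledges catch missteps so that rats needn't compensate, and the taper keeps the task challenging as they grow.

1. Draw a beam about 165 cm long, narrowing from 6 to 1.5 cm, with 2 cm ledges on both sides, 2 cm below the surface. Mark three equal zones. Use a sealed, matte, grippy finish, and make it rigid under an 800 g rat.

2. Add a 20 cm start platform and a dark goal box about 30 cm long and 25 cm wide and high. That totals 215 cm, leaving room to stand. Mount it about 80 cm high over thick foam.

3. Film from the side at 60 frames per second or more, with a long angled mirror showing the far feet. Check your camera's view before building, since room width may be the real limit. If necessary, film from behind.

4. Allow a week to acclimatize and five days of handling, so order rats to arrive by six weeks old. Train for three days, five runs daily, starting near the box and moving back, until they make three unprompted crossings. Allow 30 seconds in the box as the reward.

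5. Test every two months at the same time of day, with a refresher the day before. Record five crossings with a 60 second limit, and clean between rats.

6. Score blind, counting a foot on the ledge as a full fault and one on the beam's side as half, by zone. Record time, pauses, refusals and falls separately, because impaired rats can be quick.

7. Balance the sexes, weigh at every session and use a mixed model with rat as a random effect, checking whether weight explains any difference.

Pilot with a few spare rats, including a large retired breeder. If he rides the ledges throughout, widen the beam before the study starts, since changing it midway confounds age with apparatus.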